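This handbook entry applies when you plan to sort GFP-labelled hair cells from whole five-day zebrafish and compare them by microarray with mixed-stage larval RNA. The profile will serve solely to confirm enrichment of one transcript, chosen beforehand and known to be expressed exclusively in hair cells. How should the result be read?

1. Confirm the purpose. When whole-larva sorts are used to discover markers, pancreatic enzymes can outrank the real ones. Here the transcript's source is already known, so genes above it do not matter.
2. Check that its signal exceeds background, because ratios of noise are uninformative.
3. Divide its normalised sorted signal by its reference signal, and compare replicates to judge consistency.
4. If the ratio is reliably above one, report enrichment against that reference. Go ahead without elastase assays, dissection or a deeper search.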